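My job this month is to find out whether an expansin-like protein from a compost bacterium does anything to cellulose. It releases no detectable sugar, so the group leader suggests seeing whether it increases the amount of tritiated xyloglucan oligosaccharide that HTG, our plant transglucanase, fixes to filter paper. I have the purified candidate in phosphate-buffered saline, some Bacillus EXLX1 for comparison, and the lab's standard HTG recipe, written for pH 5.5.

If I follow that recipe, even my positive control will probably look inert. EXLX1 barely stimulates HTG at the enzyme's optimum, whereas it helps most at pH 4.5 and moderately at 6 and 6.8. That knowledge rests on a single protein pair, and the cause is unknown, so my candidate needs its own scan. I will begin with 4.5 and cover all four values.

I also have to exclude the effect of simply adding protein, which may spare HTG from immobilisation on the paper. Bovine serum albumin (BSA) therefore goes into everything. EXLX1 still stimulates when vastly outnumbered by it.

First I will adjust the succinate using large mock mixtures, so that the pH is right with the phosphate present. For each pH, I will set out triplicate 20 mg pieces of alkali-treated, washed paper for candidate, EXLX1 and saline alone, plus inactive-HTG blanks. Each piece receives 20 µl of saline, carrying 400–800 ng of protein where appropriate. Next comes 10 µl of HTG with 1 kBq of labelled oligosaccharide, 0.45 M sodium succinate and 0.1% BSA.

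The sealed tubes stay at 22°C for 24 hours, with HTG dilute enough to remain linear, before I stop them with 30% formic acid. To strip unattached label, I will use 6 M NaOH for 12 hours at 20°C and again for an hour at 100°C, with resistant vessels and a face shield. After a night in running water, the papers go for scintillation counting.

My measure is net counts with protein divided by net counts with saline. The pH where this is repeatably greatest, with counts far above the blanks, becomes my working condition. I will believe the candidate if its effect there climbs with dose, holds in extra BSA, disappears with soluble xyloglucan in place of paper and leaves only background without HTG.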